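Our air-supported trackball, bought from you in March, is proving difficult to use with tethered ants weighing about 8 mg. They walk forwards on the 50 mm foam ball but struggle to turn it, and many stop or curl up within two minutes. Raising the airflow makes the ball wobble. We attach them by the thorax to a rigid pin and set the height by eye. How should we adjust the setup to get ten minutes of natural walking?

The ball probably has too much rotational inertia for an 8 mg ant, with tether height adding to the trouble.

1. Try a lighter or hollowed ball of about 20 to 30 mm with a matching cup. Halving the diameter cuts inertia about 32-fold.
2. Use the lowest airflow that floats it freely.
3. Replace the rigid pin with a tether that allows vertical movement, and match the height to a side view of a freely walking ant.
4. Chill only briefly, keep glue off the leg bases, and allow 15 to 30 minutes for recovery with sugar water.

Ants that curl up before reaching the ball point to glue or handling. If you must keep the 50 mm ball, let the tether swivel so the ant turns herself.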